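Anything staining above background, a cytometrist would assume, is the cell the antibody is sold for. But collect every ACSA-2-positive event from adult mouse brain and your astrocytes acquire neuronal and vessel transcripts. These come with the dim events, possibly other material wearing scraps of astrocyte membrane.

Microscopists similarly take CC1 to mean oligodendrocyte, the cell that insulates axons. A day after spinal injury it can mark neurons too, and nobody knows why. Both labels merge populations, and replication only repeats the merger.

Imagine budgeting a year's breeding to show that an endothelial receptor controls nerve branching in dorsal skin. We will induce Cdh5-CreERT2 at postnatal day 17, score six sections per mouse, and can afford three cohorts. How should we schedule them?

Cdh5 is our ACSA-2 or CC1, and what it merges with endothelium is the nerve's perineurial sheath. Three identical cohorts could make us very confident in a false vascular explanation. Nor can we gate out the weak expressers, because their deletion is permanent.

Skin perineurium expresses enough Cdh5 to recombine, and receptor loss there can alter branching, so choosing between the two takes another driver. Use cohort one to score nerves, map a reporter and test for perineurial receptor loss. Meanwhile, start the other crosses. If the sheath loses the receptor, give cohort two to a driver verified to spare it, and cohort three to Krt19-CreERT, which spares vessels. Because Krt19-CreERT labels sparsely and also hits follicles, score only labeled nerves, inspect follicles, and schedule harvests at matched hair cycle stages.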